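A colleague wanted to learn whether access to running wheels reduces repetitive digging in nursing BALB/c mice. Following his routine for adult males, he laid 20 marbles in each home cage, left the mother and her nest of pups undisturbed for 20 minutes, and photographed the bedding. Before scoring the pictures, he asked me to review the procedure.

My review warned that a null result could be meaningless. C57BL/6J mothers with pups bury about one marble, even in a new cage, leaving nothing to reduce. Whether BALB/c mothers match them is uncertain, so he should compare untreated dams with and without litters. If separation lifts burying, he should repeat the experiment with pups kept warm in another room through 30 minutes of acclimation and the test. Nonlactating mice cannot predict the baseline or response: repeated low-dose citalopram, for example, can suppress burying in separated dams while sparing virgin females.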